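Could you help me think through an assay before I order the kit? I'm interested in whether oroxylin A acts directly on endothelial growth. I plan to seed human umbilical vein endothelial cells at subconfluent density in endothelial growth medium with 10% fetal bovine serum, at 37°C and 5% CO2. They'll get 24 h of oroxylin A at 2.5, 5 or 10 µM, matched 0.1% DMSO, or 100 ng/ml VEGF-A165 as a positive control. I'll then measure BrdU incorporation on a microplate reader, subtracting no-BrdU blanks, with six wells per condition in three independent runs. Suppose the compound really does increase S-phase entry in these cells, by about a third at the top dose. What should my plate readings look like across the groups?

The BrdU signal in each well reflects how many attached cells synthesise DNA during labelling, so toxicity could in principle mask stimulation. Cancelling a one-third increase would require losing about a quarter of the cells. That is unlikely here, because oroxylin A toxicity generally appears at tens of micromolar or above, exposure lasts only 24 hours, and serum binding lowers the free concentration. The 0.1% DMSO is well tolerated and matched. A look at the wells before fixation would reveal loss on that scale.

Growth medium with 10% serum already drives proliferation, which limits the room for further stimulation. However, the supposed increase occurs in these cells as cultured, so the assay should register it. The background mainly affects VEGF, whose response may be modest if the medium already contains growth factors.

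Blank-subtracted readings should therefore rise with dose, reaching about 1.3 times vehicle at 10 µM, with the lower doses probably in between and 2.5 µM perhaps indistinguishable from vehicle. As an illustration, a vehicle absorbance of 0.60 would become about 0.80. No-BrdU blanks should be low, and VEGF should exceed vehicle, though not necessarily the top dose. The kit suits the question, with a labelling pulse of a few hours and development kept within the linear range.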